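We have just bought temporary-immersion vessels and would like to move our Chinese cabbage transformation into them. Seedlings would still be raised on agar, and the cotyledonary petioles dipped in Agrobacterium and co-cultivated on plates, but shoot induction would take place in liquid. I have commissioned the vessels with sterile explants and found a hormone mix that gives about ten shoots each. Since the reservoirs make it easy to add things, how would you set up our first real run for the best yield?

The tempting course is to keep your commissioning recipe and put any helpful additive in the reservoir. Unfortunately, that recipe was fitted to uninfected tissue, and the reservoir comes too late for the additive I would try. Agrobacterium could bring your ten shoots down to around five, and it shifts the auxin requirement upward.

Put 50 µM tenoxicam in the agar on which you germinate the seed. It quiets plant immune responses, and explants from seedlings grown this way can give some 40% more shoots following infection. Keep it out of the co-cultivation plates and the liquid, as treatment at those stages offers no improvement.

Then use the reservoirs for an NAA series. Give every vessel the same cytokinin, assign your current NAA dose and several stronger ones, and load them with inoculated explants. Choose by shoots per explant at 25–30 days.

The pretreatment has only a small evidence base, so verify it under immersion. Compare treated and solvent-grown donors in at least three vessels each, with uninoculated vessels as your baseline.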